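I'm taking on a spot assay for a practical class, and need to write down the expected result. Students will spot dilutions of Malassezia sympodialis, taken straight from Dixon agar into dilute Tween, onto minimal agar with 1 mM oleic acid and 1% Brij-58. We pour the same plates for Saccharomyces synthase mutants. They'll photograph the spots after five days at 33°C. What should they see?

These plates present their nutrient in a form worked out for some other organism. If that form doesn't suit the newcomer, the spots will reflect only whatever food the cells brought along, however usable the nutrient itself may be.

In liquid, starved M. furfur and M. pachydermatis won't grow on oleic acid with Brij-58, for reasons nobody has identified. The faint growth in older methods may have been fed by carry-over, and my inoculum would bring both Dixon lipids and Tween. I have a different species, on agar, so I can't be sure, but I suspect faint spots or none. The class would then call oleic acid a poor food without having tested it.

Before writing the answer sheet, I'll suspend cells in water and starve them for three days without lipid or detergent. I'll spot them on 1% Brij-58 and on 1% Tergitol NP-40, which works for those two relatives, each with no lipid, 1 mM palmitic acid or 1 mM oleic acid. A Dixon plate will check survival. If Tergitol gives strong spots only with fatty acid, the class will use Tergitol plates and starved cells.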